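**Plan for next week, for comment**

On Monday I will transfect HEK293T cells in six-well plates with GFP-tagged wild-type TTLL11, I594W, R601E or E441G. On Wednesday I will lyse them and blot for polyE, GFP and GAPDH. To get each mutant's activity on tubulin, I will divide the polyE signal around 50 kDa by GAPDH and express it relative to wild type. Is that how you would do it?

Please change the measurement. Your 50 kDa window will take in an unidentified polyE band that migrates between α- and β-tubulin. I594W and R601E keep this band while losing much of their tubulin glutamylation, so both could come out looking misleadingly competent.

Use a gel that pulls the subunits apart, and add antibodies against both α and β. With α alone, you could easily take the next band down for β. Give each of the three bands its own box, and put only the two tubulin values over GAPDH.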